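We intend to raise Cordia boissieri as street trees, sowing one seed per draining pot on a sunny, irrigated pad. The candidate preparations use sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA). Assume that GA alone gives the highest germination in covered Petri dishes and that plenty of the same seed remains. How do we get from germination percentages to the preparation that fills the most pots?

Every count reflects a treatment, a seed lot and a setting together. For treatment t, call the fraction germinating in dishes D(t) and the fraction emerging in pots P(t). Sowing N seeds gives about N × P(t) seedlings.

D does not appear in that expression. Choosing by D therefore works only if the same treatment tops both measures. In this species that assumption can fail. Adding acid or IBA to GA lowers D, yet you should expect P to be near 0.1 for GA alone and 0.5 for all three, a fivefold difference.

It follows that dropping a component requires measuring P with and without it. Those round figures may not carry over to another lot, so use your remaining seed. Start untreated, GA, acid-plus-GA and full-combination groups simultaneously in dishes and on the pad, about 70 seeds apiece. Count for at least two months, then calculate P as seedlings divided by seeds sown.

If P(acid plus GA) matches P(full), omit IBA. If P(GA) matches it, omit acid as well. If both fall short, apply acid, then GA, then IBA.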